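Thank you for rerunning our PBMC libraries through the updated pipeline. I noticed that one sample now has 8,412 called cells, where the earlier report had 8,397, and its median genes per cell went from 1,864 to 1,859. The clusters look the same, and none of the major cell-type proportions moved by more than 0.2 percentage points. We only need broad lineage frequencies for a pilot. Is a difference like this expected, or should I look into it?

Yes, a difference like this is expected, and you don't need to look into it. The extra 15 cells are a change of about 0.2%, and the median gene count moved by about 0.3%.

Pipeline updates often make small changes to read assignment or cell calling, which tip a few borderline barcodes across the threshold. Those barcodes usually have relatively few detected genes, so including them nudges the median down, which fits what you see.

Your lineage frequencies are effectively unchanged. With about 8,400 cells, a population making up 20% of the sample has a 95% sampling margin of roughly 0.9 percentage points, well above your largest shift. Differences between donors will usually be much larger still.

Go ahead with the updated outputs for all samples, and record the pipeline and reference versions so that you can process later samples the same way if the pilot grows.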